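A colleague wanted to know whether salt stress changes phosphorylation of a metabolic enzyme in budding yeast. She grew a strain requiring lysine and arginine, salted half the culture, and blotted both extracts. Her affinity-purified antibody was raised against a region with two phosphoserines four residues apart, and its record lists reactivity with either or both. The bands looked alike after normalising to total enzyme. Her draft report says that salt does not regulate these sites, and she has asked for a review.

A band from an antibody like this is a weighted sum of singly and doubly phosphorylated molecules. Its fold change is approximately f × single fold change + (1 − f) × double fold change, where f is the single form's share of baseline signal. Opposite movements can cancel, so her conclusion is premature. Whether they cancel here is unknown, but her antibody can help settle it.

1. Select a protease that retains both serines and the epitope in one peptide. Predict masses, including missed cleavages, allowing 79.97 Da per phosphate.
2. Grow control yeast with light amino acids and the culture to be stressed with Lys8/Arg10. After full labelling and treatment, mix extracts equally by protein.
3. Denature, reduce, alkylate and digest 100–200 µg, then desalt on C18.
4. Incubate overnight at 4°C with her antibody covalently attached to magnetic beads. Use separate beads against an unmodified peptide to follow total enzyme.
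5. Wash with PBS, 10 mM ammonium bicarbonate and water, beginning with buffered 1 M KCl if background is high.
6. Elute as small spots on a MALDI target with CHCA in 50% acetonitrile and 0.4% trifluoroacetic acid. Verify identities in reflector mode or by MS/MS, and quantify in linear mode.
7. Match isotope partners, allowing 8 Da per lysine and 10 Da per arginine.
8. Calculate heavy/light for each phosphoform and divide by heavy/light for the unmodified peptide. Reporting these two results separately is what recovers the information the blot lost.

She should repeat captures to measure technical variation, check that missed-cleavage versions agree, and confirm that reversed labels invert the raw ratios. A phospho-Hog1 blot will show whether the stress worked.

Locating the single phosphate takes MS/MS. She also cannot read occupancy from the forms' relative peak heights, since they may be captured and ionised with different efficiencies.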